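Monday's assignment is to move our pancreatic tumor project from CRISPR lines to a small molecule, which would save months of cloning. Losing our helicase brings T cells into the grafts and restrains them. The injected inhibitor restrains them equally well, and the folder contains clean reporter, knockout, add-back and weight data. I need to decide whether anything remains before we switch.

Equal tumor sizes can have different causes. An injection also exposes immune cells and their precursors, so even with that folder, I could be thinning the infiltrate that deletion builds. I want two matches before switching. First, day-five CD45+ counts per milligram must rise with both interventions. Second, both must respond alike to removing T and B cells, which I will test using Rag2-deficient and normal hosts side by side. If only the drug keeps working, it is no substitute. Reports of such mismatches are uneven, so our model must decide.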